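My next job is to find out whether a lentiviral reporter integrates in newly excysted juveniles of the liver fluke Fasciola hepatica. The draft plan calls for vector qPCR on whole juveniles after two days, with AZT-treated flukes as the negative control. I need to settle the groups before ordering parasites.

In intact Schistosoma mansoni larvae, AZT leaves provirus PCR undiminished although drug-free larvae show integration. For Fasciola, that is a reason to check my control.

I will run identical drug and vector stocks on flukes and mammalian cells with the same PCR, dropping AZT for flukes if only the mammalian signal falls. I will also compare DNase-treated vector with an equal dose heated for two hours at 65°C, and sequence junctions. My criterion for integration will be a heat-sensitive signal plus reads joining the vector's terminal CA directly to fluke DNA, as integrase does.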